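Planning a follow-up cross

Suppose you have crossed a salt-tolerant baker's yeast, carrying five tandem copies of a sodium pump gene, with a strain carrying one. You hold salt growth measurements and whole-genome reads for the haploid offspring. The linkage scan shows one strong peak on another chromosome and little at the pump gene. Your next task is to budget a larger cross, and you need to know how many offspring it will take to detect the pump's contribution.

Each offspring receives the pump region from one parent, but the array can shrink or expand while its flanking markers stay unchanged. Those markers then record ancestry well and dosage poorly, so simulations assuming faithful inheritance can overstate power.

Before budgeting, count copies in every phenotyped offspring by dividing mean deduplicated depth over the repeat by that over single-copy flanks. Calculate f, the difference in mean copies between offspring haplotype classes divided by the parental difference. With a linear dosage effect, the sample needed for a marker test grows roughly as 1/f². If the classes averaged three copies and one, f would be one half, requiring about four times as many offspring.

Next, fit growth = a + b × copies + c × genotype + d × copies × genotype, using the genotype at the strong peak. The slope and confidence interval in each background may already answer your question. Otherwise, base the budget on this direct test and the observed copy distribution. How often arrays change is poorly known, and if your counts match the parents, ordinary power calculations apply.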